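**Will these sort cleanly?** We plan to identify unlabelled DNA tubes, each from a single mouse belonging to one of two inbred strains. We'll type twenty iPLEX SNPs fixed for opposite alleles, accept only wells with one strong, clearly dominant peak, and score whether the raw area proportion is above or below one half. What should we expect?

**Best answer:** These proportions each include a peak that ought to be empty, and anything recorded there moves the value inward. iPLEX often records a little, probably baseline noise. When you need to separate homozygotes from heterozygotes or measure pools, that's a reason to subtract area uncertainties and calibrate with three genotype means.

To change your answer, though, the stray peak would have to outgrow the real one. You're choosing only between opposite homozygotes, and a small area beside a strong peak can't carry the proportion across one half. A value of 0.85 identifies the same strain as 1.

Expect two well-separated groups, perhaps somewhat short of 0 and 1. Use the raw proportions, split at one half, and label each tube with the strain its markers agree on.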